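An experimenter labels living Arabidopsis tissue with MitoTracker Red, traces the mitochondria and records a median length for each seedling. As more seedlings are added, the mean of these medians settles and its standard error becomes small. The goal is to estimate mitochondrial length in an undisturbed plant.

Write each observation as L × (1 + b) + e, where L is native length, b is fractional staining bias and e is random error. Averaging removes e but leaves L × (1 + b). Because this dye can increase apparent length, b cannot be assumed zero, and existing evidence is too scant to fix it. Therefore, estimate L from unstained plants expressing a mitochondrial fluorescent protein. Obtain b as stained / mock − 1, measuring such plants in the protein channel. Strong treatment effects can survive staining, but their ratios are preserved only if b stays constant.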